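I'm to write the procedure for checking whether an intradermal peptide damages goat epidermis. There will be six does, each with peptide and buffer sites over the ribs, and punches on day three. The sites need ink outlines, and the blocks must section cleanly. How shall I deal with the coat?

Anything I do to it also happens to the control epidermis. If setting up an experiment creates the defect under study, the treatment has little left to reveal. I remember a mouse line in which the insertion meant to make a gene deletable had already knocked it out, so deleting it changed nothing. Rough hair removal could be my insertion, and the peptide would look falsely benign.

Shaved and scrubbed horse skin can hide microscopic ulcers and inflammation for days behind a normal appearance. Whether goats do so needs checking. I'll pilot untouched, gently clipped, and shaved-and-scrubbed patches, sampling on day three. If clipping leaves the epidermis intact, I'll use it and shave only at biopsy, keeping a prepared, uninjected site on every goat.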